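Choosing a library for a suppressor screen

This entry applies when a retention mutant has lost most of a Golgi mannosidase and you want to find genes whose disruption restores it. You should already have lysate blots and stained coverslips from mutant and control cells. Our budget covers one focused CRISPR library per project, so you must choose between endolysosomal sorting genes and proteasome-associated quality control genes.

People usually choose from staining after overnight bafilomycin, which can apparently strand lysosome-bound protein in the Golgi and suggest the wrong library.

1. Omit bafilomycin so that transport continues.
2. Grow both lines with and without E64d, leupeptin and pepstatin A for 24 hours, because digestion can conceal delivery.
3. Isolate lysosomes, check purity, and blot for mannosidase and its fragments, which staining can overlook. Normalize to LAMP1 to correct for recovery.
4. Choose the endolysosomal library if either condition shows mutant-specific enrichment. Otherwise postpone ordering, since negatives cannot exclude lysosomes.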